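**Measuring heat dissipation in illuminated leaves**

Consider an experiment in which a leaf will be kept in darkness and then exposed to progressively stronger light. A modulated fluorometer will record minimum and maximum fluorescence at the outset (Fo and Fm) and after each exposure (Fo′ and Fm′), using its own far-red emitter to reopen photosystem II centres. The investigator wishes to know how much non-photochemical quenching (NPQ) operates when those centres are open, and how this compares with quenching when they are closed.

A fluorescence signal is proportional to the intensity of the measuring light. Comparing Fo with Fo′ therefore requires the same intensity for both. An instrument's far-red emitter can raise that intensity slightly, enlarging Fo′ and concealing part of the quenching. When the two minima are close, the loss is substantial: for a true ratio of 1.10, a supposed 2% enlargement removes about a fifth of the calculated NPQ.

The procedure accordingly begins without a leaf. At the experimental settings, far-red is switched repeatedly over an inert fluorescent standard and a non-fluorescent blank. If neither signal moves, no correction is required. If either does, the error may be removed by subtracting the blank offset from far-red readings and dividing them by the standard's offset-free on/off ratio. The correction is adopted when it abolishes the step on a second standard of different brightness.

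In one suitable protocol, Fo and Fm are obtained after overnight dark adaptation. Red light is then supplied in 10-minute periods ranging from 25 to 1,135 µmol m⁻² s⁻¹. Each ends with a 10-second interruption, during which Fo′ is read under far-red. With the centres reopened, F′ is recorded just ahead of a 1-second pulse of 8,000 µmol m⁻² s⁻¹, which gives Fm′. After any far-red correction, photosystem I fluorescence is allowed for, one approach being to subtract a constant estimate from all values. The two measures are then:

NPQopen = (Fo/Fo′ − 1) × Fm/Fo

NPQclosed = Fm/Fm′ − 1

Even after correction, the first is about a third smaller in wild-type Arabidopsis, possibly through additional triplet quenching in closed centres. Relaxation during reopening does not produce this difference. Its size depends on genotype, so it cannot serve as a conversion factor.

Relaxation in new material is assessed by regressing Fm/F′ − 1 on Fm/Fm′ − 1, with paired readings no more than a second apart and centres almost fully and equally open before each pulse. The intercept approaches Fm/Fo − 1, while the slope estimates NPQopen/NPQclosed. Slope and direct ratio agree in wild-type Arabidopsis, but both rest on corrected readings, so this is no test of the correction.

Judge the correction on inert materials, and present open- and closed-centre NPQ as distinct quantities.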